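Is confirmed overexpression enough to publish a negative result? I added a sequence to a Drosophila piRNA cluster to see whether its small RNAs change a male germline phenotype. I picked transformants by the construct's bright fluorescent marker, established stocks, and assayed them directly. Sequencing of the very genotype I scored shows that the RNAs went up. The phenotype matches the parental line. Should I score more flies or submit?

Take the marker out and repeat the assay before doing either. A strong promoter inside a heterochromatic cluster can hide an insert's effect even while its small RNAs are overexpressed. It may send transcripts down a route that yields inactive RNAs, so extra flies could simply sharpen a false negative. Support comes from a single construct and the mechanism is unproven, but your own retest will show whether it matters.

For a loxP-flanked marker, introduce Cre, recover marker-negative chromosomes, and breed Cre out. Without those sites, delete the marker by editing or remake the allele. Check by PCR that your sequence survived and the marker did not. Then phenotype and sequence parental, marked and unmarked flies in a common background. The unmarked allele is the decisive one.

Seek agreement from a second manipulation that elevates the RNAs at their endogenous source. For complex satellites you can try Kipferl knockout, provided replicated sequencing confirms more of those small RNAs in testes of the genotype you score. It alters other repeats too, so it cannot stand alone.

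If the unmarked allele overexpresses and still does nothing, publish that for the dose and genotype tested.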